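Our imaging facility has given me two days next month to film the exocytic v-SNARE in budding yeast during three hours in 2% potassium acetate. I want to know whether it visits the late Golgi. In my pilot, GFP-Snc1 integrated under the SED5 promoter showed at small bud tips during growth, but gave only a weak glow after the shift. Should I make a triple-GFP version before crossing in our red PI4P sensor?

Spend the month changing paralogs, because extra GFP copies will not bring out Snc1 foci. At this expression level, hardly any starved cells retain them. Snc2 stays bright in a few enlarged trans-Golgi puncta. The reason is unknown, and the glow does not mean that Snc1 is inactive.

Integrate the SED5 promoter and a single GFP at the start of SNC2. Keep your pilot strain as a comparison, since the difference has not been established across backgrounds.

Leave out the sensor, which comes off the Golgi as PI4P falls during starvation. Instead, fuse three mCherry copies to the C-terminus of Drs2, a transmembrane protein. Keep the colors this way around, because mCherry-Snc2 is dim.

On your first day, check that growing cells have four to six Drs2 puncta, with Snc2 mainly inside and at large-bud necks. On the second, film early and late starvation, collecting a full stack roughly every ten seconds to follow changing overlap. Record what fraction of cells have foci in each channel, and only then test how well the channels coincide.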